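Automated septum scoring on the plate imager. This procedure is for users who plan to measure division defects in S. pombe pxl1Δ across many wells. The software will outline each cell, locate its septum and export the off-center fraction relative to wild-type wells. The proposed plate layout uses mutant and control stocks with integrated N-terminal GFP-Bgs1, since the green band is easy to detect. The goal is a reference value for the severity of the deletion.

1. Add mutant and wild-type wells with untagged Bgs1. GFP-Bgs1 partially suppresses pxl1Δ sliding and septation defects, which neither tagged controls nor larger counts correct.
2. Stain with 50 μg/ml Calcofluor White, so that detection needs no fusion.
3. Count septa more than 10% of cell length off center. Expect about a third in the untagged mutant.
4. Label any tagged-only result with its background, since the smart money is on its being too low.
5. Enter the untagged value as the reference, because it measures the deletion without that rescue.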